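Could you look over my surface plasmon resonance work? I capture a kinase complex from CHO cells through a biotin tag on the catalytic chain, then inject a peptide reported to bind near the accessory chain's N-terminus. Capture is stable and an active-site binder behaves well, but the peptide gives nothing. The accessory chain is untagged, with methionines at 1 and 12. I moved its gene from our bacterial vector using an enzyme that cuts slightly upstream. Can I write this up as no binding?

Writing that now could report a failed interaction for a protein that lacks the binding site. Your controls vouch for the catalytic chain only. The bacterial vector bases may encourage initiation at methionine 12, and the resulting complex could be captured perfectly well. This explanation has limited evidence behind it, so test it directly.

First, remove those bases. Use a forward primer with just a clamp, cloning site, Kozak element and the beginning of the coding region. Do not alter the second residue or tag that end, since either could disturb binding.

Second, deliberately express a chain beginning at residue 12. Sequence both new constructs from the promoter across the downstream junction.

Third, run both purified complexes beside your current batch on a high-resolution gel. Eleven residues at 0.11 kDa each give a 1.2 kDa shift. Look for a single band above the deletion, and settle doubts by N-terminal sequencing or mass spectrometry.

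Finally, titrate peptide over matched amounts of intact complex, deletion complex and kinase alone. A flat response counts only once the accessory chain is shown to be complete.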